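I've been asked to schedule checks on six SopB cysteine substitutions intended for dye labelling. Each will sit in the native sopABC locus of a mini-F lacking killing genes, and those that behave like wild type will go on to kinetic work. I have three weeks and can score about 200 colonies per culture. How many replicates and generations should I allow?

Killing of plasmid-free daughters would ordinarily be my concern, but those genes are absent.

What bothers me is certifying proteins by an endpoint that may be easy to reach. Once output is at its limit, good and mediocre components look alike. Variants of APC are hard to distinguish in a β-catenin tagging assay because fully active kinases let much of the tagging happen without them.

My endpoint is retention, and for unexplained reasons mini-F hardly notices a sixfold drop in SopA stimulation when the genes adjoin the centromere. I could replicate lavishly and still send impaired proteins for kinetics.

Because that arrangement masks defects, my first week goes to building a second: each whole operon on low-copy pSC101, serving a sopC plasmid without partition or killing genes. Next I'll establish full stabilization by wild type, with empty vector for comparison. Then I'll run three cultures per allele in both layouts, selecting only for pSC101 where present, and sample at zero, ten, twenty-five and fifty generations. A hidden defect of that size should now show as roughly 1–2% loss per generation.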